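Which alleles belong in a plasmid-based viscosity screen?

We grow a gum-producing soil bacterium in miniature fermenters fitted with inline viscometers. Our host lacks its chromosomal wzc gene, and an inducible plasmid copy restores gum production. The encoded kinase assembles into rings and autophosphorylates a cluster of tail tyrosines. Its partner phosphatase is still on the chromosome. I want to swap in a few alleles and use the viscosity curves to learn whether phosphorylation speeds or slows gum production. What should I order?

Most people would first order an allele with every tail tyrosine changed to phenylalanine and label its curve "no phosphorylation". However, those tyrosines can help hold the ring together through their hydroxyls. Both phosphate and phenylalanine can undo that interaction, so the curve might really represent the phosphorylated state.

Order an intact-tail allele instead, with alanine replacing the catalytic Walker A lysine identified by alignment. Also delete the phosphatase from a copy of your host. Swapping its catalytic cysteine for serine, if it has one, is possible but can give a different phenotype.

Put the wild-type and dead alleles into each host and induce all four equally. Empty vector cannot replace the dead allele, because export may require the protein's presence. Record viscosity, and check it against isolated gum per unit biomass, since chain length also affects viscosity.

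Use the wild-type allele with phosphatase as your reference. Phosphorylation is inhibitory if killing the kinase increases gum while removing the phosphatase decreases it, and stimulatory if those effects are exchanged. Should both decrease it, cycling is a candidate, along with lost protein or weakened nucleotide binding. The dead allele should perform alike in both hosts if the phosphatase simply reverses this kinase.

Sample each vessel for kinase and phosphotyrosine blots. Equal induction does not guarantee equal protein, and less kinase can accompany more gum. Confirm that the allele is dead in the phosphatase-free host, where wild-type phosphorylation should be visible.

Screen tail variants afterward, counting them as unphosphorylated only if they track the dead allele. For mismatches, compare assembly sizes using size-exclusion chromatography with light scattering, including phosphatase-treated wild type because purified kinase may already carry phosphate.

The reversal rests on one organism and an inferred mechanism, so either direction is possible in yours. This design also cannot exclude effects through other kinase substrates.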